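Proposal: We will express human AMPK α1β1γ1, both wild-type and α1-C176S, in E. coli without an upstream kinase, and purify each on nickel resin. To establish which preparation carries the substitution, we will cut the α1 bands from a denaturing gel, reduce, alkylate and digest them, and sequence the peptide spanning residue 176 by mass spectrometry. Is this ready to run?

Review: A variant made to lack one property often lacks others that rely on the same part, so I checked what else might differ. Deleting the last residue of a 14-3-3 binding motif, for example, impairs its phosphorylation as well as its binding, exaggerating the affinity loss in cells.

Here, wild-type should arrive roughly 60% autophosphorylated on β1-Ser108, and C176S with none detectable. The mutant remains functional, but should respond poorly to A-769662 alone.

That difference misleads only if the readout depends on it. You are reading the amino acid sequence of α1, which no phosphate on β1 can change. Run the digests as written, and identify each preparation by the cysteine or serine at position 176.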